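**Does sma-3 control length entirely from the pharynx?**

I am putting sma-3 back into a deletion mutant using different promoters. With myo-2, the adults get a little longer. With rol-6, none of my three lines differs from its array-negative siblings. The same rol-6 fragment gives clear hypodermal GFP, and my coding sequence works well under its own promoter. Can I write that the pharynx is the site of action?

Not yet. Your GFP shows where the promoter is active, but rol-6 and dpy-7 can work in the hypodermis and still fail to rescue a Smad mutant. Injecting more rol-6 plasmid is unlikely to fix that. Two experiments matter most.

First, move your cassette behind elt-3. It is the better starting choice, although you may recover less than half of the gain you get with the native promoter.

Second, co-inject your existing rol-6 construct with the myo-2 construct, ideally adding marg-1 to cover marginal cells. Compare this against the identical mix without rol-6. An apparently useless construct can bring modest pharyngeal rescue close to native-promoter levels, which would point to a hypodermal contribution.

For each line, divide the carriers' mean length by their siblings' mean, subtract one and multiply by 100. Include a measurement after everyone has begun laying, since rescued worms mature earlier.

The promoter preference is tentative, and dpy-7 has worked for some groups, so verify it side by side. In your write-up, say that a rescuing tissue "can contribute," because rescue does not prove a normal requirement.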